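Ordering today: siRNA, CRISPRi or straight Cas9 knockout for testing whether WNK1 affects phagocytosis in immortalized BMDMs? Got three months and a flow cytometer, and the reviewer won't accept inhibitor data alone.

Order Cas9 protein and synthetic guides, and assay freshly edited pools. WNK1 restrains the NLRP3 inflammasome, so nulls in wild-type iBMDMs probably die by pyroptosis, and cloning could eat your three months without yielding one. If you need stable clones and your claim doesn't involve the inflammasome, request iBMDMs lacking NLRP3, ASC or caspase-1. Check that your inhibitor result holds and frameshifts persist there, and use controls from that parent.

1. Buy three Wnk1 kinase-domain guides, a Rosa26 cutting control, a WNK1 antibody, pHrodo particles, a viability dye and cytochalasin D.
2. Spend two weeks optimizing electroporation, starting with about 40 pmol Cas9 and 100 pmol guide per 200,000 cells in 20 µl. Take the best two guides forward separately.
3. Assay around days four to seven, confirming loss by blot and sequencing in three independent electroporations.
4. Measure uptake at 30 and 60 minutes, recording percentage positive and median fluorescence in live singlets. Use 10 µM cytochalasin D as the negative control. Confirm with fluorescent particles and a surface quench, since pHrodo also depends on acidification.
5. Start a guide-resistant rescue construct now if you expect the reviewer to ask, because the cDNA is large.

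Add two individual siRNAs and a non-targeting control to today's order as your fallback. Use 25 to 50 nM and assay at 48 to 72 hours. They become first choice if you lack an electroporator or the knockouts die too quickly. I'd only choose CRISPRi if you already have iBMDMs with working dCas9-KRAB.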